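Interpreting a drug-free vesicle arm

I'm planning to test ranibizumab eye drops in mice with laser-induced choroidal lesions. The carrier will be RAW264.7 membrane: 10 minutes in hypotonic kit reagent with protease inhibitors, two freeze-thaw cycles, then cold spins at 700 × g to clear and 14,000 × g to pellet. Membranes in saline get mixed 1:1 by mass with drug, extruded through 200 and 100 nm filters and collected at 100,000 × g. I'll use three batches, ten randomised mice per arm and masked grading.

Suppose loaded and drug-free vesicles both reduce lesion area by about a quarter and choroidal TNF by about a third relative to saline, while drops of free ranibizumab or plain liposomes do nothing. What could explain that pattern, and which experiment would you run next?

The likeliest explanation is that the macrophage membrane is itself anti-inflammatory, with ranibizumab adding nothing detectable. I would next compare drug-free vesicles from parental and TNF receptor 1/2 knockout RAW264.7 cells, matched for size and dose, alongside saline.

Your gentle preparation should preserve receptors that can bind TNF and other mediators, allowing the vesicles to act as decoys. Plain liposomes lack these receptors. Alternatively, membrane phosphatidylserine could dampen the phagocytes that take up the vesicles. Lower TNF cannot distinguish these mechanisms, and could simply follow from having smaller lesions.

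Carried-over lysis reagent or protease inhibitors would also be common to both active arms. However, the membranes are pelleted twice, and if each spin leaves roughly 1–5% of the liquid, soluble additives fall by hundreds to thousands of times before tears dilute them further. That makes them an implausible cause of a choroidal effect.

The lack of added benefit from ranibizumab is unsurprising, because it binds mouse VEGF-A poorly and little topical protein reaches the choroid. Testing drug delivery would require a mouse-active cargo such as aflibercept.

For the knockout experiment, confirm that the vesicles have lost TNF binding in vitro, then measure lesion area with the same randomisation and masking. Loss of protection would support TNF scavenging, while retained protection would point to other receptors or membrane lipids.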